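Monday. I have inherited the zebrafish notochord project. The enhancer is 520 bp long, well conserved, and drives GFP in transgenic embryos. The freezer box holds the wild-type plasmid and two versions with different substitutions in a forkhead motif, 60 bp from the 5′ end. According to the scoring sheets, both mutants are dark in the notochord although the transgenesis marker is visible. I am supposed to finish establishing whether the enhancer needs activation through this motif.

What do two dark mutants tell me? They probably didn't both create a new binding site. But both could leave a malformed complex that shuts down the rest of the enhancer. A third substitution would have the same weakness. What I most need to see is whether the enhancer works with that whole end gone.

I'll confirm that the existing substitutions preserve spacing, then cut 110 and 160 bp from the 5′ end. Two endpoints will help because the deeper cut might take another input. I won't just snip out the motif, which could damage the complex all over again. Wild type, substitutions and truncations get injected side by side, since I can't assume that a truncation behaves alike in different systems. I'll count GFP-positive embryos out of all marker-positive embryos and note pattern and brightness by tissue.

If substitutions and truncations are both weak, activating input is supported, with the caveat that I removed neighbors too. Should the substitutions prove active in my hands, a weak truncation would point to other deleted sequence. If everything glows, I'll look for redundant sites and retest in an active fragment lacking them.

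The interesting outcome is dark substitutions with a glowing truncation. Then I'll flip about 55 bp around the site and, separately, about 75 bp, so that I don't depend on one pair of junctions. Each gets a mutated and an unmutated version. If both versions glow, local disruption gains support. I shouldn't count on that, as the evidence for such rescue is slim and the mechanism is inferred.

The truncation could also have removed a real activator along with its repressor. Before writing off activation, especially if flipping doesn't rescue, I'll mutate adjacent sites alone and with the forkhead substitution. Brighter or restored GFP would suggest a repressor.

All of this concerns the reporter. To claim anything about long-range regulation, I'd have to edit the fish's own enhancer.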